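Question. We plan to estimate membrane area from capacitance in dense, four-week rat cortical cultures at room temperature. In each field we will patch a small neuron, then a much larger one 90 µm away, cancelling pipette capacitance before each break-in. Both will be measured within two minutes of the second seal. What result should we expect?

Model answer. Stray capacitance from the glass could inflate both values, but it is cancelled beforehand.

Measuring so soon after contact raises another possibility, because cells disturbed by force may not yet be back at rest. Indeed, sealing triggers a calcium wave that leaves responding neighbours more excitable for minutes. Threshold, gain or spontaneous firing would call for a wait of preferably ten minutes after the latest seal.

The small neuron may well respond here. However, the only quantity wanted is capacitance, which this response leaves unchanged. Expect the larger neurons generally to give higher values, reflecting their greater membrane area, and take the readings within two minutes as proposed.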